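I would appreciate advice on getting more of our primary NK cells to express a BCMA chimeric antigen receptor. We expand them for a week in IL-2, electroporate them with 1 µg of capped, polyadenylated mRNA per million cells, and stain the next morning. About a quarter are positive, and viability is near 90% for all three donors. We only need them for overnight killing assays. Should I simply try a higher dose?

Yes, a dose series is the right next step. Adding more material is a poor first move when NK cells receive a BaEV-enveloped lentivirus, because those particles must engage surface receptors, and transduction works much better in medium thickened to about 3 centipoise with methylcellulose. Your mRNA enters when an electrical pulse permeabilises the membrane. No envelope or receptor is involved, so keep your normal buffer and recovery medium.

Confirm that the RNA is intact, and then try 1, 2, 5 and 10 µg per million cells. Hold the cell number, volume and pulse programme constant, and wash away serum beforehand to limit RNase exposure. Include a pulse without RNA to set the staining gate and a GFP mRNA control to check delivery. Return the cells promptly to warm medium with IL-2.

The next morning, count viable receptor-positive cells for each donor and take the lowest dose at which that number levels off. If GFP is also weak, adjust the pulse settings. Start your killing assays within about a day, because expression from mRNA fades quickly.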